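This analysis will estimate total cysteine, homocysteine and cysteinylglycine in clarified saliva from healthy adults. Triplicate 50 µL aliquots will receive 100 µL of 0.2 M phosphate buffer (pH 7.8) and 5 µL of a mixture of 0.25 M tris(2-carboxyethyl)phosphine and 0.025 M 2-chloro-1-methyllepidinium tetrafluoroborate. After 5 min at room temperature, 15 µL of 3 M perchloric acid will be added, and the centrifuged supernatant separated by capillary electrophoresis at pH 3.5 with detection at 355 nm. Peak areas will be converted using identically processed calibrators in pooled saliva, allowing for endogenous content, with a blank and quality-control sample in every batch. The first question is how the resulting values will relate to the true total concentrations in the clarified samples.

An error that survived these controls would most plausibly be incomplete release of bound thiols, since free-thiol calibrators could label perfectly while native disulfides remained intact. However, the phosphine is about 8 mM, far above the micromolar disulfides expected, and the phosphate keeps the pH near or above 7. Small disulfides reduce rapidly under these conditions, before acid removes the protein, so any shortfall should be minor.

The label could also run short, through reaction with protein thiols or the phosphine. Its 125 nmol compares with roughly a few to tens of nanomoles of sample thiol, so most would have to disappear first. Such a loss would show as weak or curved calibration and failing quality controls.

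Adducts with amino or carboxyl groups are another possibility, but thiolates react far faster. Amines are largely protonated, carboxylates are poor nucleophiles in water, and acid stops the reaction after five minutes. A trace adduct would also need to co-migrate and absorb at 355 nm.

The values should therefore approximate the true totals in clarified saliva, including reduced, disulfide and protein-bound forms, without substantial systematic bias. Homocysteine, being scarcest, will be the least precise and may approach the quantification limit.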